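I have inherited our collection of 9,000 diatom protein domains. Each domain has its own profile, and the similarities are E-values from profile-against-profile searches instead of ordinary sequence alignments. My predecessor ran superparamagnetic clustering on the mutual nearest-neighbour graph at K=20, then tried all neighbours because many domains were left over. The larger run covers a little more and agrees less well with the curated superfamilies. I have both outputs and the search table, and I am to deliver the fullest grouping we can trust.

My instinct is to trim the remote matches that just came in. But this is still a neighbour graph, and raising K also gave established clusters new edges. Most added errors could be theirs, in which case trimming would mainly discard good assignments. Evidence for that split is thin, particularly for profiles, so I'll count it myself. The error change equals the change among domains clustered in both runs, plus errors among those gained, minus former errors among those lost.

If the old members have suffered, I need to secure them before widening the graph.

1. I'll drop pairs with E above 0.1 and set d = −1/log10(E).
2. I'll begin at K=2 with 20 spin states, heating from near zero until everything melts. Each 0.01 step gets 200 iterations and inherits the last configuration. Neighbours are linked when their spin correlation exceeds 0.5. I'll verify that finer steps barely matter.
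3. I'll collect leaves at any temperature, meaning clusters that melt without splitting into two or more pieces of at least three members.
4. I'll freeze each leaf and leave in the graph only its member with the smallest summed distance to the rest. This is the crucial move, since later edges cannot undo those assignments.
5. I'll cluster representatives and unassigned domains at K=6, then repeat the cycle at 20, 64 and all neighbours, scoring representatives by their first assignment.

For validation, clusters with at least four annotated members get the label that at least half of those share. From true positives, false positives and false negatives, I'll calculate error as (FP+FN)/(TP+FN), comparing it and coverage with fixed-K runs at every stage. I'll give sensitivity with and without unclustered domains as misses, and stop when additions become unreliable. Early mistakes get frozen too, so the first leaves deserve a careful look.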